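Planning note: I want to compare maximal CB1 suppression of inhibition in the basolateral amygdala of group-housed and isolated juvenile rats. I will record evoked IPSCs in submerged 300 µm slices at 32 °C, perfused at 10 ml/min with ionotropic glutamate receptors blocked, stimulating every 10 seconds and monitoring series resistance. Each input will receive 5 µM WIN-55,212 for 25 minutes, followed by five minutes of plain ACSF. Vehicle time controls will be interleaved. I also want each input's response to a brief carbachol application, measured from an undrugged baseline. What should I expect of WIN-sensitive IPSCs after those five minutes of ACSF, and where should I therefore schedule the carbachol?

Let's start with what five minutes of ACSF buys us. At 10 ml/min we pass 50 ml through the chamber, which is many bath exchanges and would largely clear a water-soluble drug. But that only works if the tissue follows the bath. WIN-55,212 is very lipophilic, and over 25 minutes it loads the membranes of a 300 µm slice, which then act as a reservoir. At 5 µM we are also far above its nanomolar affinity for CB1, so much of it could leave before receptor occupancy fell appreciably. Prolonged CB1 activation may additionally leave a lasting depression of release.

We should therefore expect WIN-sensitive IPSCs to remain suppressed, probably near their plateau, and even a much longer wash would be unreliable. That is harmless for measuring maximal suppression, and the vehicle controls and series resistance monitoring cover rundown and access changes. However, it leaves us no undrugged baseline. Carbachol suppresses inhibition partly through M1/M3-driven endocannabinoid release onto those same CB1 terminals, so its effect would be partly occluded, and a housing difference in WIN sensitivity could masquerade as a muscarinic one. Chasing with a CB1 antagonist would block that same component.

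Now we try the reverse order. Carbachol is a charged, water-soluble molecule that clears readily at this flow rate, and the endocannabinoids it mobilises are rapidly degraded, so the effect of a brief application should largely reverse. It could induce some lasting plasticity, but we would see that as incomplete recovery before adding WIN. Our other concern is that WIN sticks to tubing and could pre-expose the next slice.

So we put carbachol first, in the vehicle controls too, then wash and apply WIN last, with one WIN exposure per slice. We require IPSCs to return to a stable level near the original baseline before starting WIN, and we clean the lines and chamber with ethanol, rinsing thoroughly, between slices.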